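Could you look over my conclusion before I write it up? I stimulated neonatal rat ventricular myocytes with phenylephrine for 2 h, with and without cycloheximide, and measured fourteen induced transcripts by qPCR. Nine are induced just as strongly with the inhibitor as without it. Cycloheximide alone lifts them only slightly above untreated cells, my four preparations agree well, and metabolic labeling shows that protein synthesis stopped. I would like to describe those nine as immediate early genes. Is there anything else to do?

Yes, you need an earlier harvest. For now, describe the nine as "cycloheximide-resistant at 2 h, class unresolved."

A transcript can be missing a fifth to four fifths of its induction at 1 h and show no deficit an hour later. Cycloheximide switches on stress kinases and keeps feedback repressors from being translated, which probably lets RNA go on accumulating. Your controls can all look good while this happens. True immediate early transcripts are also often superinduced by 2 h, so your equal levels deserve another look.

First, follow phenylephrine alone at 0.5, 1, 2 and 4 h and note when each transcript starts rising. This chooses your harvests but cannot settle the class, because the two classes overlap in timing.

Next comes the decisive experiment. Prepare untreated (U), phenylephrine (S), inhibitor (C) and combined (B) dishes for that first rise and a later time. Usually that means 1 and 2 h, but include 30 minutes for fast responders. Try 20 μM cycloheximide given 10 minutes before the agonist, with the same total exposure in C.

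At every time with significant induction, convert Ct values to linear expression and work out inhibition as 1 − (B − U)/(S − U). Then try 1 − (B − C)/(S − U), which assumes the inhibitor's contribution simply adds on, and flag any gene whose call differs.

Keep the name immediate early for genes inhibited by less than 20% from their first rise onward, counting superinduction. An early loss of 20–80% makes a gene probable second phase even if it recovers completely. A loss above 80%, with no effect of inhibitor alone, makes it clear second phase.

Finally, plot the four treatments against time and see whether B trails S before joining it. That check matters because the evidence comes from transcript groups responding to endothelin-1, and the boundaries are conventional. Interpret partial inhibition only as suggesting that the full response needs new protein.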